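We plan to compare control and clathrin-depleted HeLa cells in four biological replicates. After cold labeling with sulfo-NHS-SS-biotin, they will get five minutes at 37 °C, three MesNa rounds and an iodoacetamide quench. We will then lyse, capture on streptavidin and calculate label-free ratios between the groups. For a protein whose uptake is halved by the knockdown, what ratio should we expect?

Your short pulse leaves most of the label outside, and you rely on a chemical reaction to make that majority invisible. Such reactions are seldom complete. Whatever they miss adds a floor to both measurements, and a shared floor pulls any ratio toward one.

Here the floor would be surface biotin that outlasts MesNa and binds the beads just as internalized biotin does. Suppose uptake falls from 4% to 2%, and 2% of the outside label persists. You would recover about 5.9% and 4.0%, giving a ratio near 0.67 instead of 0.5. Weaker effects might be dismissed as clathrin independence.

That may not happen in your hands. Reports are mixed, with HeLa residuals running from about 2% to below 0.1%, and at the low end you would get nearly 0.5. Find out by staining fixed, permeabilized cells with fluorescent streptavidin for flow cytometry. Unstripped cells give the total, never-warmed stripped cells give the residual, and warmed stripped cells minus that background give uptake.

If the residual is appreciable beside uptake, cover it after the quench with 25–50 µg/mL free streptavidin in PBS with 1% BSA, for 30 minutes on ice. Confirm that this spares the intracellular signal. Wash five times before lysis so that no excess reaches the internal biotin. Process a never-warmed control identically for each group, and subtract its peak area from each peptide before taking ratios.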